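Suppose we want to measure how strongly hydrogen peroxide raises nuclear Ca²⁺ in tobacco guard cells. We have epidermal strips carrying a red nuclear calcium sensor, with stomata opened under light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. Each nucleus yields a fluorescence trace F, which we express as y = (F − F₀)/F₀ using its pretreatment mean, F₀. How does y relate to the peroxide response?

Write F = R + B + S, representing resting fluorescence, buffer-driven fluctuations and the stimulus response. If B averages b before treatment, then y = (S + B − b)/(R + b). Thus B adds false peaks and shrinks real ones. Being irregular, it resists subtraction, so recovering S/R requires removing its cause.

In Arabidopsis, 20 µM CaCl₂ drives B despite 50 mM KCl. Therefore, open stomata in complete buffer, then omit CaCl₂ during baseline and treatment. Tobacco may differ, so first compare full-length untreated recordings in both buffers and verify that cells remain responsive.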